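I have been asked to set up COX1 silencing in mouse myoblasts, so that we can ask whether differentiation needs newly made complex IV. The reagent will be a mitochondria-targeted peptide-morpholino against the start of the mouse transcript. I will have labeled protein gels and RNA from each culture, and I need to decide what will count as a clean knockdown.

I shouldn't make unchanged RNA a requirement. In one human line, a 5′ COX1 blocker rapidly depletes the message too. That isn't established in myoblasts, so I'll look for it.

I'll titrate from 2 µM conjugate and 2 µM Endo-Porter, then compare blocker, a mouse internal-site conjugate and peptide alone at equal Endo-Porter. At 24 hours I need [35S]methionine labeling under emetine, plus separate RT-qPCR on DNase-treated RNA. Primers will avoid both binding sites, with nuclear and untargeted mitochondrial transcripts as references.

Why would the message disappear? Impaired translation is one proposal, but 5′ binding might instead disturb processing or dislodge a protective protein. The internal control can't distinguish these, since it changes position and translation together. Ribosome inhibitors give different answers in different labs, so I'd test thiamphenicol here, with and without blocker, before relying on it.

The unsettled cause doesn't alter my job. If COX1 synthesis falls selectively and untargeted RNAs hold, I'll start differentiation and report any COX1 mRNA loss without a mechanism.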